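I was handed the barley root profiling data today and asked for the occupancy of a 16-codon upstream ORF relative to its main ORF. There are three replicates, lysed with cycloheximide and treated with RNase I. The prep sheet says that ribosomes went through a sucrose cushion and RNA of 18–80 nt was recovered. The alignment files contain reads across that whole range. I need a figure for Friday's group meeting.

The step that matters most is confirming which fragment lengths reached my files. Had the prep kept only 27–36 nt, I would be missing the 21–25 nt footprints attributed to ribosomes with vacant A-sites. Those occur even with cycloheximide and can be enriched around starts, so a 16-codon ORF would probably look somewhat too empty beside a long one. Paired ribosomes would be gone too. But both the sheet and the alignments cover 18–80 nt. Neither loss happened, and I can do the standard analysis.

First, I will check the coordinates of both ORFs against the transcript expressed in roots, and confirm that rRNA, tRNA and ambiguous alignments were filtered out.

Second, I will set P-site offsets for each monosome read length and inspect the triplet periodicity, as I would for any library.

Third, I will count monosome footprints in each ORF, using the full span of about 20–38 nt, and divide each count by the number of codons.

Fourth, I will divide the upstream density by the main-ORF density within each replicate. I will plot all three values and list the raw counts, since such a small region can be noisy.

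Fifth, I will display the disome-sized reads, about 50–75 nt, on their own track so that any queue at the upstream stop codon is visible.

Finally, I will put the size range and counting rules in the legend.

Someone may ask whether short footprints really favor upstream ORFs. That has not been tested directly, and the positional patterns come mainly from one lab, with mixed findings elsewhere. Splitting my counts by length would show what happens on this transcript. My ratio includes both classes either way, so I have no reason to apply a correction or request new libraries.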